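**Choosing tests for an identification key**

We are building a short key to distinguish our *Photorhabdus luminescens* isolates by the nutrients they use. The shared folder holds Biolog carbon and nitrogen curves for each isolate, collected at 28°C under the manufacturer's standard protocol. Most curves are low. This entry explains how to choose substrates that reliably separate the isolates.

Most people would first pick wells that differ between isolates. However, standard IF-0a reportedly inhibits *Photorhabdus*, so those differences may reflect false negatives.

1. Compare IF-0a with ammonium-free M9, matching cells, dye, mannose and Casamino Acids, because the evidence covers few strains.
2. If IF-0a gives less color, rerun everything in that M9, since extra nutrients leave the inhibitory fluid in place.
3. Give carbon plates 0.05% Casamino Acids, because tested strains could not use inorganic nitrogen.
4. Give nitrogen plates 20 mM mannose instead, to supply carbon alone.
5. Build the key from differences that persist across replicates.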